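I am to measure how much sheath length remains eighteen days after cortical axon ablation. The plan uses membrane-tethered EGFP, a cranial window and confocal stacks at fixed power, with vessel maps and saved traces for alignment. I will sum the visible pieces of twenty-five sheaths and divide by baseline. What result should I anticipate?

The obvious worry is finding the same sheaths again, but the maps and traces cover that. What bothers me more is relying on a failing structure to keep announcing itself. Signal can give out before the structure does. In fly tissue, cells far into death lose a stress reporter, probably because they are dying, and look as though they never responded.

My equivalent is the thin, dim membrane that can join bright remnants after axon loss. Confocal can render it as empty space, probably because too little signal is detected. So I expect apparent fragments, and a percentage that probably makes myelin loss look worse than it is.

I will ask for two-photon imaging at 920 nm from baseline on, since it can detect those joins. I will tune power and averaging on a few axonless sheaths first, trace through faint connections, and deduct only lost ends and blank gaps above roughly 1.5 µm.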